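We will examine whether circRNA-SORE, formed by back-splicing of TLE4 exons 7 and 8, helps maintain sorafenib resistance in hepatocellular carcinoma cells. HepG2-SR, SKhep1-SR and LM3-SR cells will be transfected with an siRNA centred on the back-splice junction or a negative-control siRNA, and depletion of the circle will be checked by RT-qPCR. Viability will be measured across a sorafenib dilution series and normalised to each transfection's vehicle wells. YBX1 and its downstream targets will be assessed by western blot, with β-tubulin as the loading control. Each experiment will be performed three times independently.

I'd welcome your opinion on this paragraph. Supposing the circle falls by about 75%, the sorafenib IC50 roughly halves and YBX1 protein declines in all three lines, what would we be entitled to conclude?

Linear TLE4 contains both exons, so the siRNA might conceivably silence the host gene too. A guide centred on the back-splice junction, however, matches only about ten contiguous bases at either site in the linear message, which is too little for efficient cleavage. Host depletion large enough to halve the IC50 is therefore unlikely, and qPCR outside exons 7 and 8 would readily confirm this. The circle itself should be measured with divergent primers.

The siRNA can also act like a microRNA, repressing unrelated transcripts through its seed. The negative control has a different seed, and all three lines could share the same unintended targets. Nothing here points to that, but it limits how firmly one sequence can establish causation. A second, shifted junction siRNA or rescue with a resistant circle would address it.

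The remaining reagents could add stress of their own. Transfection lipid can sensitise cells, DMSO can impair growth, and serum binds sorafenib and lowers its free concentration. These would have to differ between arms to produce a twofold shift, and matched transfections, solvent and medium make that unlikely. Normalising to each transfection's vehicle wells removes the baseline loss of viability from knockdown. Similarly, β-tubulin would have to rise selectively in all three lines to mimic a YBX1 decline, and there is little reason to expect that.

The paragraph is reasonable as written. The results would support the conclusion that circRNA-SORE contributes to maintaining sorafenib resistance in these three lines, with about 75% depletion giving roughly twofold sensitisation and lower YBX1 protein. They would not establish full reversal of resistance, which needs comparison with parental cells, or that the circle binds or stabilises YBX1. Claiming that YBX1 mediates the effect would require showing that restoring it restores resistance.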